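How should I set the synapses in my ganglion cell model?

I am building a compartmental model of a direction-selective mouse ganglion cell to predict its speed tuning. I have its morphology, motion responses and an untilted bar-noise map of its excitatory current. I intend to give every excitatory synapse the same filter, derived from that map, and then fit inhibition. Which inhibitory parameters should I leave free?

Best answer: Measure the excitatory filters first, or fitted inhibition may absorb their contribution. Your map pools overlapping inputs. At least in models, differences in size, orientation or surround give nearly as much selectivity as timing differences without distinctively marking that map.

Image glutamate at individual terminals during bar noise at several orientations. Fit each terminal's time course, width, elongation and surround, and place those filters at their measured positions. Test their sum against held-out excitatory motion responses across speeds. Then constrain inhibition with separate recordings.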